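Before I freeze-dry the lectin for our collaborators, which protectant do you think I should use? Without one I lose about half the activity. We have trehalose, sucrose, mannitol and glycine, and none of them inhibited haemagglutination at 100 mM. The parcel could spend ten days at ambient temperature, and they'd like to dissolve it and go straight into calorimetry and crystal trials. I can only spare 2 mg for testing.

I'd use trehalose, whose glass withstands warm transit better than sucrose's. Mannitol and glycine tend to crystallise and protect poorly.

Try 100 mM with 1 to 2 mg/mL lectin in 10 mM HEPES, keeping salt low and retaining any required calcium. Keep the product below about -35 °C during primary drying, finish at 20 to 25 °C, and ship sealed with desiccant.

Dry 100 µg aliquots with trehalose or sucrose, hold for ten days at 37 °C, and compare titres with untreated stock. If both disappoint, send frozen solution on dry ice.

Your collaborators should ideally dialyse first and dissolve their ligand in the dialysate. Unmatched trehalose gives large dilution heats and can alter crystallisation. There is also a small chance that it occupies a separate site, which haemagglutination inhibition would miss. If they must use it directly, send identically dried buffer blanks for the ligand, and suggest checking key titrations against a dialysed aliquot.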